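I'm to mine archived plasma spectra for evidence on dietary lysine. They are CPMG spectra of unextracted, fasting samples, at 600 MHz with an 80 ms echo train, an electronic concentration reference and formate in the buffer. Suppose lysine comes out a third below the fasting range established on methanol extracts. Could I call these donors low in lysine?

Recent meals would be the usual objection, but both sets of values are fasting ones.

What bothers me is that I'd be counting small molecules through a filter designed to reject large ones. Anything that spends time attached to the rejected material is partly rejected too. If it hops on and off quickly, the same relaxation that drains its signal also widens its peak.

Here CPMG is the filter, and lysine binds plasma protein enough to read as much as half low. I could be diagnosing deficiency in well-fed people.

Fortunately, the widths let me estimate totals from the existing spectra. I'll run protein-free lysine and formate with matching buffer, temperature and apodization, and fit widths at half height. Formate doesn't bind, so its extra width in each sample measures shimming. I'll subtract that, and the standard's lysine width, from the sample's lysine width, then multiply the visible concentration by about 1 + 0.567 × the remainder in Hz. Only those estimates get compared with the range.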